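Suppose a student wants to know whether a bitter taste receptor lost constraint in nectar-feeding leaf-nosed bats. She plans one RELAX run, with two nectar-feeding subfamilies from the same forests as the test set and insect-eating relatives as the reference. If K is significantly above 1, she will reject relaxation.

What should she add? She should test each subfamily against the same insect eaters, excluding the other subfamily from the reference, and correct for both tests.

Why is one run insufficient? It forces one K on both subfamilies. Their selection can differ, perhaps for physiological reasons, and intensification in one can conceal significant relaxation in the other.

What should she report? If both estimates fall on the same side of 1, she keeps the combined result. If they depart significantly in opposite directions, she reports each subfamily and abandons a general claim about nectar feeders.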